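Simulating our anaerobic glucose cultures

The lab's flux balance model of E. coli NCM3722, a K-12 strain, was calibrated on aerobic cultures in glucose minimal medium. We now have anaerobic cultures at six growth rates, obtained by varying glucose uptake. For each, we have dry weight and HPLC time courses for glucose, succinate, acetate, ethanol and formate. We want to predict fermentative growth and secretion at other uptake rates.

1. Remove the aerobic ATP maintenance values when you close oxygen. Their total approaches 70 mmol/gDW/h in fast growth, while the anaerobic total is about 20 and almost flat. Retaining them overcharges fast fermentation roughly threefold.
2. Fix each culture's growth and succinate rates, then adjust total maintenance until minimum glucose uptake matches the HPLC value. This ties the estimate to well-established fermentative ATP yields.
3. Fit total maintenance = NGAM + GAM × growth rate, allowing GAM to approach zero. Simply shrinking the aerobic line would retain the wrong growth dependence.
4. Enter NGAM as the maintenance reaction's lower bound and GAM in the biomass reaction. Overwrite the old values, because the new total already includes protein polymerization.
5. Change ATP, water, ADP, phosphate and protons together to keep the reaction balanced. Leave building-block ATP alone, since it becomes cell material.
6. Compare predictions with the unused acetate, ethanol and formate rates. Other labs have had mixed results, so our strain needs this check.
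7. Refit whenever the growth limitation changes, because the line depends on it.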